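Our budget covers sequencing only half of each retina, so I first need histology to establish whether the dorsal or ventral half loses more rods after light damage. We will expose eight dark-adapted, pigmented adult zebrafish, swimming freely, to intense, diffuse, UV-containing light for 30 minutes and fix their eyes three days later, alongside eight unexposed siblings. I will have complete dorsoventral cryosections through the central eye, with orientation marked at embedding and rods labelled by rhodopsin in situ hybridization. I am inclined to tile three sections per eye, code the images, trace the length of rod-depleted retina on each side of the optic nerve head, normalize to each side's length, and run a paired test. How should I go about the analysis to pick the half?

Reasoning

Where should I expect the damage to fall? Brief, intense, diffuse light in freely swimming zebrafish tends to injure a central, roughly horizontal band of retina and spare both peripheries. The dorsal and ventral scores may therefore be two pieces of one lesion, which makes the dividing line important.

Could that line change the answer? The optic nerve head lies ventral to the retinal centre. Suppose the arc measures 2.5 mm, with the nerve 1 mm from the ventral margin. A perfectly centred 1 mm lesion would run from 0.75 to 1.75 mm. The ventral score would be 0.25 out of 1, or 25 percent, and the dorsal score 0.75 out of 1.5, or 50 percent. That is a twofold difference, although equal halves would contain identical damage. Moving the cut by just 0.1 mm would turn an even split into sixty to forty.

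Are eight fish enough? With sections averaged within each fish and paired differences scattering by perhaps 15 percentage points, the standard error is about five. That is adequate for a useful difference, but it would also make my misleading 25-point gap look convincing.

Might lost rhodopsin signal reflect surviving rods with reduced expression? The transcript is so abundant that even a severalfold drop should leave them visible, and by three days dying rods have largely lost it. With unexposed siblings showing normal regional density, I consider this minor.

I am fairly confident that the main risk is a central lesion masquerading as a dorsal preference. Keep the tiling and coding, but first plot rod loss against position from margin to margin, relative to controls, marking the nerve only as a landmark. Then run the paired comparison, one difference per fish, on the halves your dissection would actually produce. Choose a half only if the lesion lies mostly within it. If it straddles the cut, as I suspect it will, spend the same budget on a central strip covering half the retina.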